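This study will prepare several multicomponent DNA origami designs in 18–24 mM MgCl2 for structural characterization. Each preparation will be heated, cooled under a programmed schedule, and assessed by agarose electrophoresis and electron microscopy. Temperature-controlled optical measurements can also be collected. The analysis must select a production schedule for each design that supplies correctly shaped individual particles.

Nearly all of the monomer in such preparations forms over a narrow span of temperatures. Spending 1–4 hours there gives about the same monomer band as a 2.5-day ramp, with far fewer multimers and aggregates.

We will therefore locate that span for each design. A sample containing 10 nM scaffold and 100 nM staples will be denatured at 67 °C and cooled by 1 °C every 30 minutes while we record scattering at 350 nm. Steps with large increases will define the span. Production batches will receive 15 minutes at 67 °C, 30–60 minutes at each of those steps, and rapid cooling to 4 °C.

Is success guaranteed? No. The advantage is established qualitatively for a few designs from one design tool, and it does not establish equal staple incorporation or function. We will split one mixture between the short and long schedules, compare equal gel loads, and image the leading band. Incomplete folding will prompt a wider span or longer holds. Wherever the short schedule gives comparable monomer and a cleaner lane, we will adopt it.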